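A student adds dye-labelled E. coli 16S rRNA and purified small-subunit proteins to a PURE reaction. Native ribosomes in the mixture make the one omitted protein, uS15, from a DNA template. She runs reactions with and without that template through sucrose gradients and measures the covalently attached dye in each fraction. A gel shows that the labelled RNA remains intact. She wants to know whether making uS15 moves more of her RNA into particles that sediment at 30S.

A signal identifies new subunits when the old ones cannot produce it.

**1. When can native ribosomes imitate new assembly?**

They can do so when the readout is translation, because they may initiate on a reporter intended for the new subunits. Findings on this leak vary between labs, so a published orthogonal Shine–Dalgarno sequence should be checked against native ribosomes in one's own mixture. Complementing both the standard strong site and its 16S partner is one remedy if it fails.

**2. Does that concern apply to these gradients?**

It does not. The dye is attached to the added RNA, so native subunits remain dark whatever they translate. She has no reason to alter any recognition sequence.

**3. How should she analyse the fractions?**

She should subtract the fluorescence baseline, divide the signal in the 30S peak by the total recovered signal, and compare replicates with and without the template. A higher proportion with the template supports improved particle formation, although sedimentation alone does not establish that those particles can translate.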